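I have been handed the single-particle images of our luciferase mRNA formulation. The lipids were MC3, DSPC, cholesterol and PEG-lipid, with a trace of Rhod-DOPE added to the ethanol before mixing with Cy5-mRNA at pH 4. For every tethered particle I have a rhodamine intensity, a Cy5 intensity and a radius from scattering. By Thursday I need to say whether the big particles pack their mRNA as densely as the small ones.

First, what does rhodamine measure? If it reported area, uniform packing would double Cy5/rhodamine whenever radius doubled. But Rhod-DOPE is anionic, so cationic MC3 probably pulled it inside with the mRNA during acidic mixing. I should expect it to follow volume. A flat ratio would then mean equal packing, and I would have wrongly called the big particles underloaded.

That location is only inferred, so I'll fit log rhodamine, corrected for illumination depth, against log radius, expecting a slope near 3. For area, I'll need a batch with labelled PEG-lipid.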